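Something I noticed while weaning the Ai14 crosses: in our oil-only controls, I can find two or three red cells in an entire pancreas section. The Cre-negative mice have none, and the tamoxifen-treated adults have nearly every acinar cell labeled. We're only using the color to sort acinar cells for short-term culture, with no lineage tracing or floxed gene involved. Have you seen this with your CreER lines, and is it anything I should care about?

That is normal, and it won't matter for your sorts. A little CreER reaches the nucleus without tamoxifen, and Ai14 recombines so readily that it is well known for revealing this. Your clean Cre-negative mice fit that explanation, and with an acinar driver, those few red cells are almost certainly acinar cells you would have collected anyway.

You may see more in older mice, since the label is permanent and accumulates. If an oil control ever shows widespread labeling, suspect tamoxifen carryover from treated cagemates, bedding or a shared gavage needle.

Carry on as planned, using Cre-negative cells to set the negative gate and DAPI to exclude dead cells. tdTomato is very bright in acinar cells, so check that the positives are on scale before you collect.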